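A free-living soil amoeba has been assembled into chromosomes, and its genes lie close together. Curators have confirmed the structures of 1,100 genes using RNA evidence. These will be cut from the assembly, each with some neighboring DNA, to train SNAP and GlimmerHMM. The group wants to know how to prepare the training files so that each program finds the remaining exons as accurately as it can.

A gene finder calls an exon when a gene model explains the sequence better than the noncoding alternatives. Annotated genes train the former, while their flanks train the intergenic alternative.

With N genes and flank length L, training therefore sees about 2NL bases labeled intergenic. Raising L changes that sample even though every exon stays fixed. It might shift base composition or take in unannotated coding DNA, although neither explanation is established. Programs build their models differently, so the best L must be found for each. The effect on SNAP can rival a severalfold change in N, whereas GlimmerHMM's exon scores tend to move little.

To isolate L, hold the genes constant and export them at L = 250, 500 and 1,000, shifting coordinates to match. Train each program three times and predict chromosomes bearing separate tuning genes.

Truth is known only inside curated start-to-stop intervals. There, count R reference exons, P predicted exons and C exact matches. Choose each program's L from sensitivity C/R and specificity C/P. Because selection can reward luck, confirm it by resampling training genes, then score one untouched chromosome once.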